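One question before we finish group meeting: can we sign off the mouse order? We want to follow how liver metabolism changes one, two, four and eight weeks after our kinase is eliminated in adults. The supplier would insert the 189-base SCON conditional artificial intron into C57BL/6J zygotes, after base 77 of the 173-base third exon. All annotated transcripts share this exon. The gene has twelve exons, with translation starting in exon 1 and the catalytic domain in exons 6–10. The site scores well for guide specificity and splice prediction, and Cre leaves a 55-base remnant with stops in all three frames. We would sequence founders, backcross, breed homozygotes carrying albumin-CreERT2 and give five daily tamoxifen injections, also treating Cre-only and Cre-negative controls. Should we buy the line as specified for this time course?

I need this allele to be normal before tamoxifen and null afterwards. Exon 3 is shared by all transcripts and lies well upstream of the catalytic domain, so stops there should trigger nonsense-mediated decay. Skipping the whole exon would remove 173 bases and shift the frame, so that offers no escape.

Could the first time point be too early? With an assumed protein half-life of two days, about 9% remains after a week, and a longer half-life would alter the sampling rather than the purchase. Tamoxifen and Cre can disturb liver metabolism, but the treated controls cover them. Adult hepatocytes normally turn over far too slowly for unrecombined cells to take over in eight weeks.

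The insertion, though, creates two exons, of 77 and 96 bases. Both are long enough to splice normally before Cre, but 96 is exactly 32 codons. Cre disables SCON by removing its branch point, leaving the splice donor at the start of the remnant. The design assumes that this donor is then ignored, so that the stops stay in the message. If it instead joins to exon 4, the remnant and the last 96 bases are spliced out together, an outcome on which findings vary from lab to lab. That message would be in frame, escape decay and encode a kinase missing 32 residues with its catalytic domain intact.

How often would that have to happen? The leftover donor competes with the natural one only 151 bases downstream, and it was designed to be efficient. Even 10 to 20% use might preserve meaningful signalling, and nothing here puts it below that. A good splice score supports the intact intron and, if anything, favours that donor. The deletion might destabilize the protein, but I have no evidence for this, and founder sequencing would not reveal the problem. We could discover it after about a year of breeding.

I would not sign off as specified. I am sure of the frame arithmetic, while functional rescue remains a risk, but one that is cheap to avoid now. I would have the supplier choose another well-scoring site where neither exon fragment is a multiple of three, and order that version.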